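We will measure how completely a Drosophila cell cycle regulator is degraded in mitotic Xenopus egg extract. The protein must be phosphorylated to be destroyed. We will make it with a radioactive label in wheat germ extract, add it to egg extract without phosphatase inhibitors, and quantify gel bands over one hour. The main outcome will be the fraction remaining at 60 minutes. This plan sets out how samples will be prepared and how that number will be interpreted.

We will test whether the outcome depends on substrate preparation before attributing it to the egg extract. Mouse Myf5 translated in reticulocyte lysate arrives phosphorylated, and mitotic Xenopus extract degrades it less completely than it does phosphatase-treated Myf5. That finding may not carry over to a fly protein made in wheat germ. If it does, untreated material alone would give too low an estimate of degradation. We will therefore make the following comparison and allow for a difference in either direction.

1. We will divide a single translation into three portions, so that all share the same starting material. One will remain untreated.
2. The second will be incubated with agarose-bound alkaline phosphatase for 30 minutes at 37°C. We will use enough enzyme to collapse any shifted bands into the fastest one.
3. The third will receive plain beads under identical conditions, which will reveal effects of warmth and handling.
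4. Every portion will pass through a desalting spin column equilibrated in 20 mM Tris-HCl, pH 7.5, to remove beads and free label.
5. We will mix 2 µL of each with 18 µL of the same egg extract at 25°C and sample from time zero through 60 minutes.
6. After SDS gel electrophoresis, we will calculate the fraction remaining as the sum of all the protein's bands divided by that portion's sum at time zero. This prevents a mobility shift from being counted as destruction.
7. We will compare both final levels and rates, then repeat the experiment to confirm any difference, because translations and extracts vary.

If the three portions agree, later experiments will use untreated substrate. If the plain-bead portion departs from the untreated one, we will judge the enzyme's effect against the plain-bead portion. If only the phosphatase portion differs, we will report treated and untreated values side by side.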